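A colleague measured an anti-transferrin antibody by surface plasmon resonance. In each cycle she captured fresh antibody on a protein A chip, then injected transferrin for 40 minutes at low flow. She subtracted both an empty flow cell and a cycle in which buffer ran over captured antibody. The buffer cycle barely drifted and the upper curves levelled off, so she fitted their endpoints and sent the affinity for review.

The affinity needs one more check. Some antibodies leave protein A faster once they bind antigen. Neither of her references contains captured complexes, so neither measures that loss, and a level curve could be binding balanced by shedding. The limited evidence comes from biolayer interferometry, but her subtraction makes the same assumption.

She should capture equal amounts of antibody and inject the highest transferrin concentration, an unrelated protein, and buffer in separate cycles. Each should continue well past the plateau, for up to two hours if injection volume allows. Transferrin should also pass over an unrelated antibody.

She should then overlay the traces without subtracting the buffer cycle. A decline steeper than in buffer, confined to the matching pair, indicates induced release. Crossing below the buffer trace is strong evidence, although release can occur without it.

If she sees this, she should remeasure with antibody amine-coupled to the chip. With injections this long, I would in any case want matching shapes and constants from a covalent surface before approving the number.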